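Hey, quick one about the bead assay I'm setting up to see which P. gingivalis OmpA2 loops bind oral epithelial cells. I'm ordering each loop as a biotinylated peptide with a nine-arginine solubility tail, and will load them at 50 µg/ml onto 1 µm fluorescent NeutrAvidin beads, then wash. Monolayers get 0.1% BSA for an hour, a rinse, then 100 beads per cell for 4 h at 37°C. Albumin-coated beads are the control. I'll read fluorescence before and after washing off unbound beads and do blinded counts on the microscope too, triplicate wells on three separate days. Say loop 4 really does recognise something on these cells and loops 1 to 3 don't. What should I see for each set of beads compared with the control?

You'll most likely see all four peptide bead sets well above the albumin control, including loops 1 to 3. Loop 4 might come out somewhat higher, but its specific binding could easily be buried.

The trouble is the nine-arginine tail. Biotin is shared by the peptides too, but it sits buried in NeutrAvidin, whereas the tail is exposed and strongly positive. Nona-arginine is a classic cell-penetrating peptide that binds heparan sulfate and other negatively charged surface molecules. Each bead will carry many thousands of copies, so even weak individual contacts add up to a grip that survives washing. Four hours at 37°C also gives the cells plenty of time to take beads up, after which you can't wash them off at all.

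The BSA block won't cover those charged sugars, and albumin beads have no tail and are net negative, so they should stay low and make every loop look like an adhesin. Fluorescence and blinded counts will agree, reproducibly, because the beads really are there. Even the ranking among loops could reflect their own charge adding to or offsetting that of the tail.

I'd change the order before it goes in. Drop the arginines and use a short, neutral PEG spacer between the biotin and the loop. If a peptide is hard to dissolve, make a DMSO stock and dilute it for loading, since you wash the beads afterwards anyway. Include a scrambled loop 4 with the same spacer, plus beads carrying only biotin and spacer. If the tailed peptides are already on their way, tail-only beads will show how large the background is, though they won't recover a swamped signal.

With the tail gone, you should see loop 4 above the controls and loops 1 to 3 near background, and excess free loop 4 should reduce binding more than the scrambled version does.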